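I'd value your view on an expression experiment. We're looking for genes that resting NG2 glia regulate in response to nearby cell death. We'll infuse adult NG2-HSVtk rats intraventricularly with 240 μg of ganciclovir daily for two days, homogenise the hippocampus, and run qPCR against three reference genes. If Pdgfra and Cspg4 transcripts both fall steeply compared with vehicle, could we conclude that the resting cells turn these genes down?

You would be reading a tissue average as a change per cell, which assumes that most cells outlast the treatment. That is unsafe whenever an agent kills dividing cells and stays around while the population tries to make good its losses. The attempt at repair can keep supplying fresh targets.

Fewer than one in a hundred NG2 glia are cycling ordinarily, but a vacancy stimulates nearby ones to divide. With ganciclovir still arriving, those probably die too and open further vacancies. Your transcripts would fall because their source had disappeared, and you would report cell loss as gene regulation. Reference genes expressed throughout the tissue won't correct for that.

With your schedule, be prepared for about 85% of hippocampal NG2 glia to be gone by one day, and over 99% by two. Don't soften that forecast because the resting rate is low. Not every lab sees the same outcome, though, so reserve some rats for histology. Count cells positive for both NG2 and Olig2 on the side you homogenise. Count Olig2-positive, NG2-negative cells too, since a rise would suggest living cells that have lost the marker. If both counts point to ablation, sample within the first day instead, and measure transcripts in individual surviving cells by in situ hybridisation.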